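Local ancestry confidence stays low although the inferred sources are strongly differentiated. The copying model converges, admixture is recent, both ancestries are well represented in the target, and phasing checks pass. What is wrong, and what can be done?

Most likely, your reference panels don't distinguish the sources. A copying model gets its information from differences in which donors each ancestry copies. The sources can have high Fst, yet be poorly resolved if the panels are about equally related to both.

Check the fitted copying proportions and the panel contrast, Rst, first. Assign segments to their likeliest source, a or b, then estimate Weir-Cockerham Fst (F) against each panel p:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

It's only a rough guide with no established cutoff, so compare fits using similar panels. If Rst is low, or both ancestries draw on the same panels in similar amounts, add donors closer to at least one source. If none exist, use target individuals of nearly pure ancestry as references, keeping them out of their own donor set. You could also try ELAI, which can learn an unsampled source from the admixed individuals.

If the panels clearly separate the sources, the next suspect is too few informative markers after merging. Count what survived, and drop the sparsest dataset or use denser genotypes. After that, check the genetic map's build and units, and allele coding between targets and donors, especially if tracts look too short for recent admixture.

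To test a fix, simulate admixed genomes from held-out haplotypes at your marker density and compare the calls with the truth, since model confidence can overstate accuracy, especially with poor panels. If confidence stays low, carry posterior dosages into downstream analyses or settle for global ancestry, since hard calls would only hide the uncertainty.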